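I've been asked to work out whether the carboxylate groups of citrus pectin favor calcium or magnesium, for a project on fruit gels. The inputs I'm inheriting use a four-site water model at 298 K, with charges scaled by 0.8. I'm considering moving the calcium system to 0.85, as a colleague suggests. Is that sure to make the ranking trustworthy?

A ranking comes from subtracting two simulated binding free energies, so it inherits any mismatch in their errors. For acetate in SPC/E water with one parameter set, 0.8 underbinds calcium and falsely favors magnesium by about 3 kJ/mol. My pectin runs risk the same thing.

But no, 0.85 isn't a sure fix, because it was fitted for that other setup. I'll first run both ions with acetate under my settings and check each affinity and their difference against experiment. I'll change only an ion that misses, starting with 0.85 if calcium is too weak.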